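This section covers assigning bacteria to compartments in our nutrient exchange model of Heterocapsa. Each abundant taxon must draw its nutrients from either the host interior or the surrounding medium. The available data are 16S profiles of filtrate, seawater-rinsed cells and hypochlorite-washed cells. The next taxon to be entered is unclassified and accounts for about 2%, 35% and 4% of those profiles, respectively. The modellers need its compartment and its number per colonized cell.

1. Leave the compartment open and run the model both ways. The fall after washing suggests a surface dweller, but an internal bacterium can behave identically. Bleach may damage internal DNA, or the organism may have an abundant extracellular stage. A wrong assignment would distort every exchange predicted for it, and replicates cannot help because both effects would recur.

2. Enter it as "closely associated, location unresolved," with both cell percentages. Enrichment in rinsed cells over filtrate supports association. Note that surface attachment and both explanations above remain possible.

3. Do not allocate 4/35 of the population to the interior. Evidence on this behaviour is thin, and internal DNA damage is unproven, so the ratio cannot be corrected into an internal share.

4. Place the sequence in a phylogeny. Membership of an obligately intracellular group would favour internal replication despite the depletion.

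5. Sequence 18S from the culture. Another eukaryote could be the real host, which would change the model's structure.

6. Locate the taxon by fluorescence in situ hybridization (FISH), using a specific probe and an antisense control. This step decides the compartment. Inspect orthogonal confocal views to separate internal from wall-bound signal, and confirm by transmission electron microscopy where possible. Examine many cells, because a taxon that dominates reads can still be sparse.

7. Measure its 16S copies by digital PCR and the fraction of positive hosts by FISH flow cytometry. Calculate bacteria per positive cell = taxon 16S copies ÷ (16S copies per genome × host cells × fraction positive), using copies and host counts from the same amount of rinsed sample. Tell the modellers that this includes attached bacteria.

8. Repeat across the growth curve, because relative abundance can shift severalfold. Then assign the compartment that the images support, using both if the bacterium occupies both.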